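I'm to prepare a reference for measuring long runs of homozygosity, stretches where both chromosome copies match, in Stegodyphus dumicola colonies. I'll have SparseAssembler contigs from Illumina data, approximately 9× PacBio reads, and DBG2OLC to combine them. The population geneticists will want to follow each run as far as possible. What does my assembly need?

I need continuity, because every sequence end can cut a run short. With this spider and such shallow PacBio data, DBG2OLC builds a longer, less broken assembly when its contigs are filtered on length and read depth, even though most get discarded. Passing everything along would give me more breaks.

I'll plot depth against length and keep contigs exceeding 300 bp, initially within 50% either side of the long contigs' usual depth. I can't assume that this also improves accuracy. I'll build the reference with both filters and polish using all quality-passed short reads.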